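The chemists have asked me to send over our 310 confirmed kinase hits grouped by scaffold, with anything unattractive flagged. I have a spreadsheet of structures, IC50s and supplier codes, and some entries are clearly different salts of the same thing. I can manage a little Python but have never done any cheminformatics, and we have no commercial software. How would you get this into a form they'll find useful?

I'd use RDKit and pandas, both free, to make an Excel workbook with structure pictures, sorted by series. DataWarrior, also free, does much of this through menus and is quicker for a one-off.

Read the structures as SMILES, fixing any that fail to parse. Use rdMolStandardize to strip salts, neutralise charges and standardise tautomers, then group duplicates by parent InChIKey. Keep every original structure, supplier code and IC50, marking duplicates that disagree more than threefold.

Next, calculate Bemis-Murcko scaffolds. These tend to split related compounds too finely, so also run Butina clustering on Morgan fingerprints (radius 2), starting at a Tanimoto similarity of 0.6. The function expects distance, so enter 0.4. Look through the pictures and merge obvious relatives by hand.

Flag compounds using the PAINS and Brenk sets in FilterCatalog, plus molecular weight above 500 or logP above 5. Name each alert and delete nothing, since a reactive group may be a deliberate covalent warhead. Add pIC50 and lipophilic efficiency (pIC50 minus logP), which exposes potency that comes mostly from greasiness.

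Send one sheet summarising each series (core, count, best and median potency, flags) and another listing every compound, with an SDF copy and the assay's ATP concentration. If you can, include inactive analogues from the screen, as they help chemists judge which series have real structure-activity relationships.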